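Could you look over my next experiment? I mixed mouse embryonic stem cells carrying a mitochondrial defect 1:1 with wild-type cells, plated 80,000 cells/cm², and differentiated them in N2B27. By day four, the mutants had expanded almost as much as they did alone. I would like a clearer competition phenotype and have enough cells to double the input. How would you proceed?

Go down to about 20,000 total cells/cm², because adding cells tends to shelter the mutants. Their removal requires extracellular L-proline, which shuts off the stress response sustaining them, and crowded cultures probably consume that supply.

Include half and double that density, each with equally dense monocultures. Renew a constant volume of medium containing roughly 0.2 mM proline every day. Keep the condition where mixing most reduces mutant fold expansion by day four while monocultures stay healthy. Not every lab sees this trend, so let your titration confirm it.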